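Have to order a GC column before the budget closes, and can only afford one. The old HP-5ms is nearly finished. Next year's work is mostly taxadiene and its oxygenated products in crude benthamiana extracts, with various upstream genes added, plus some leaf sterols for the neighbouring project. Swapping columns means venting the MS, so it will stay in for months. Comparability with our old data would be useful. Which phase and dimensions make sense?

Buy another HP-5ms, 30 m × 0.25 mm × 0.25 µm, preferably the Ultra Inert version. It handles taxadiene, its oxygenated products and silylated sterols, and preserves your retention indices. If the old column had different dimensions, match those for the closest comparison.

- A DB-5ms is a good substitute, but its slightly different selectivity can shift close peaks.
- A DB-17ms is better only if you already know that important peaks co-elute. Try a slower ramp or silylation first.
- Wax phases can't run hot enough for routine sterol work.

HMGR or tHMGR raises a host compound just ahead of taxadiene on HP-5ms, sharing m/z 272 and 122. If you use either, check before ordering that your ramp resolves mixed synthase-only and HMGR-only extracts.

If money remains, add liners and a 5 m deactivated guard, which you can trim without venting once the inlet and oven are cool. Before removing the old column, run an alkane ladder and a reference extract, then repeat both on the new one.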